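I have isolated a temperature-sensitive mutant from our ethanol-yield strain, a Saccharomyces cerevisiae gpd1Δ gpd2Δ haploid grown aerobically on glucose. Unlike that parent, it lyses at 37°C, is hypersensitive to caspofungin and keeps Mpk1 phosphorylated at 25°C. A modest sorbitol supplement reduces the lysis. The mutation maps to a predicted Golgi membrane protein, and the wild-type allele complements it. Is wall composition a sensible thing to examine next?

Yes, go ahead with the wall analysis. These phenotypes can mislead when a mutant accumulates glycerol and the resulting turgor stresses an otherwise sound wall. Your strain lacks both GPD1 and GPD2 and grows on glucose, so the route to that buildup is already blocked. The phenotypes arose anyway, which makes a wall defect the appropriate working explanation.

Grow the mutant, its immediate parent and the complemented strain to log phase at 25°C. Harvest half of each culture, and shift the rest to 37°C for a period short enough to avoid extensive lysis. Isolate walls from independent cultures and quantify glucan, mannan and chitin relative to cell dry mass. Keep the medium identical throughout, and keep any sorbitol modest because this background is osmosensitive.

Given the predicted Golgi location, also examine the gel mobility of a secreted glycoprotein such as invertase. Reduced mannan with underglycosylation would suggest a fault in mannoprotein processing. Interpret extra chitin cautiously, since it is a common compensatory response to many wall lesions.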